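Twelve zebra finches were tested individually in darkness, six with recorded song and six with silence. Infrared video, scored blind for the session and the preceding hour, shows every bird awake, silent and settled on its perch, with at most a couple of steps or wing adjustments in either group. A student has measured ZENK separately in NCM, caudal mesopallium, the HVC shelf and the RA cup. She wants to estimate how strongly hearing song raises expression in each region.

ZENK reflects recent neural activity, including activity caused by a bird's own movements. For one region, a working model is

log(expression) = a + b × log(1 + movements) + c × playback,

where playback is 1 for listeners and 0 for controls. Averaging within groups and subtracting gives

D = b × M + c,

where D is the group difference in mean log expression and M is the difference in mean log(1 + movements).

When song sets birds hopping, as it can even in darkness, M is positive. Movement-sensitive tissue around the song nuclei then shows a positive D even if c is zero, and would be mislabeled auditory.

Here, the video shows that both groups were awake and nearly motionless throughout. M is effectively zero, so D estimates c, and the ordinary comparison is right. No exclusions, replacement birds or movement adjustment are needed.

The student should keep all twelve birds, take one value per bird per region, and calculate D with a two-sample confidence interval. With natural logarithms, exp(D) is the fold change attributable to hearing song.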